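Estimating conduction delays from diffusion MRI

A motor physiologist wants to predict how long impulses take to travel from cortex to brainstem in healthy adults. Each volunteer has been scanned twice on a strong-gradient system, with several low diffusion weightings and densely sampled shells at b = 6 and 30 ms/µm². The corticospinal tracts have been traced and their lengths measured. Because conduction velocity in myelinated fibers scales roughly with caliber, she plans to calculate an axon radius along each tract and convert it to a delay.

Strong diffusion weighting suppresses extracellular water and leaves signal from water confined in narrow structures. The usual calculation assigns all of it to axons, although glial processes can contribute too. Any resulting inflation repeats on rescanning and makes the predicted delays too short.

The decisive check is to extract two radii from the same shells, using the spherical mean (SM) and spherical variance (SV). A single axonal compartment requires them to agree.

1. Select coherent tract segments, since crossings and strong dispersion collapse SV. Extracellular signal must be negligible, and pulse duration δ must greatly exceed r²/D₀, with D₀ ≈ 2.5 µm²/ms.
2. Fit each shell with spherical harmonics through order six, using a Rician likelihood. SM and SV are the zeroth- and second-order coefficient norms divided by the unweighted signal.
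3. Average them within segments to an SNR near 100 or higher. Simulate your noise, which can inflate SV and imitate disagreement.
4. Obtain parallel diffusivity D∥ from a standard-model fit at b ≤ 6.
5. Set y = √b·SM, then y = b^(3/2)·SV/(2bD∥ − 3). For each, calculate r⁴ = ln(y₁/y₂)/(κ₂ − κ₁), where shell 1 has the lower b and κ = 7γ²G²δ/(48D₀), with gyromagnetic ratio γ and gradient amplitude G.
6. Test paired differences per segment. Compare each volunteer's profiles using Lin's concordance and its accuracy coefficient, which is concordance divided by Pearson correlation. Look for no offset and agreement approaching that between scans.
7. Sweep D₀ and especially D∥ over plausible values, and examine whether any gap follows dispersion.

If a gap survives, choosing SV will not rescue the delays. Somas cancel from it, but thick glial processes can raise both radii, usually SM more. This explanation rests on simulations and remains unproven in tissue. Report both as effective MR radii, and do not present delays derived from them as axonal conduction times. Even agreement leaves axonal specificity unproven.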